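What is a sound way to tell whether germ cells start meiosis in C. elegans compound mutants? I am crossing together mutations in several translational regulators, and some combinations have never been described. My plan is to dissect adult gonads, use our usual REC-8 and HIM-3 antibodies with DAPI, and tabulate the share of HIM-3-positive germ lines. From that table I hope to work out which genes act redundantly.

Your panel is adequate wherever all three stains agree, but a HIM-3 tally alone could invent a redundancy. Removing RNA regulators can abolish a marker's signal while leaving entry intact. The known example is gld-1 gls-1, whose germ lines enter meiosis yet look completely blocked by HIM-3. That evidence is limited to one allele combination, and related genotypes predict it poorly, so check each new strain.

About 24 hours after mid-L4, stain for phosphorylated SUN-1 as well as your usual markers, splitting batches if necessary. An antibody to total SUN-1 will also label premeiotic cells and will not do.

A positive germ line has a strong decline in nucleoplasmic REC-8, crescent-shaped nuclei, and nuclear-envelope phospho-SUN-1 beyond that boundary, whatever HIM-3 shows. Scattered labeled nuclei may simply be dividing. A negative one keeps nucleoplasmic REC-8 throughout and lacks both meiotic morphology and meiotic staining.

Run wild type and gld-3 nos-3 as positive and negative controls, and confirm penetration with GLH-2. Then tabulate entry by agreement among readouts, listing the markers for each genotype.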